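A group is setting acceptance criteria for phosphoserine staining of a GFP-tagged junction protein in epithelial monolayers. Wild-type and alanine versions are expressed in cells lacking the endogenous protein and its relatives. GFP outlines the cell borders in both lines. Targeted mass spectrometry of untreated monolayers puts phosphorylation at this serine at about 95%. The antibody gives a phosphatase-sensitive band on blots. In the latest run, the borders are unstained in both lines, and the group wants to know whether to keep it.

A hurried reading would keep this run because the negative is clean, overlooking the failure of a valid positive. The right criterion follows from how the signal arises.

1. In any compartment, background-corrected tag fluorescence is roughly proportional to the amount of protein, T.

2. The antibody detects only the phosphorylated fraction, f. Its signal is approximately S = k × f × T + B, where k describes detection efficiency, including epitope access, and B is background.

3. A bright compartment can therefore be blank because either f or k is small. Small f arises when phosphorylation is brief and accompanies departure from that compartment. Such a protein calls for trapping the modified pool elsewhere, and perhaps for an aspartate variant whose epitope phosphatases cannot remove.

4. Here, f is about 0.95 across untreated cells. Only a twentieth of the protein is unmodified, which is far too little to account for the dominant border pool. Even if the borders held just half the protein and all the unmodified molecules, their f would be (0.50 − 0.05)/0.50 = 0.90.

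5. With f and T both large, working detection must give border staining. Untreated wild type is thus the proper positive control, and no trapping treatment or mimic is needed.

6. The alanine line cannot be phosphorylated at this position, so it estimates B. Image both lines with identical settings, draw border masks from GFP, and calculate (S − B)/T in cells of similar expression.

7. Establish the acceptable range over independent working runs. Require wild-type signal to follow GFP and clearly exceed the alanine signal.

In the latest run, S is indistinguishable from B, which points to small k. Reject it. Check the antibodies, permeabilization and loss of phosphate during handling, and consider whether fixation masks the epitope. Then repeat with the same two controls.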